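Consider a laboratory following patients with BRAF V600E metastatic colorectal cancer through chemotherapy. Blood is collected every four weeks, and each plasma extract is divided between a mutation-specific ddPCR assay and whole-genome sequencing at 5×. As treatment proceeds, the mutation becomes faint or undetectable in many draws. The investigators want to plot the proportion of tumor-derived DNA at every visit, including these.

A mutation assay observes one position, whereas copy number analysis draws on the entire genome. Plasma can therefore lack a detectable driver and still carry considerable tumor signal. Doubling a 0.1% detection limit does not establish a 0.2% maximum, and plots should accommodate tens of percent.

The most important task is to learn what the sequencing pipeline reports when little tumor is present. In some datasets ichorCNA settles near 5%, despite 6× coverage, low-purity starting values and a normal panel. In many others it reaches below 3% or zero, even in plasma containing tumor variants. Measure the local floor with healthy samples kept out of the panel and patient samples independently known to have low burden. The patients matter because they can score several points above donors. Then divide the ddPCR-positive draws into quartiles of allele fraction and correlate the assays within each. Estimates that stay level while allele fractions decline are unquantifiable.

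Negative draws standing clearly above the floor are plausibly real. Compare their gains and losses with the tumor tissue, adjacent visits and the patient's course. The probability that no mutant molecule entered the assay is about exp(−300 × nanograms × expected allele fraction). For 4 ng and an expected fraction of 0.08, this is exp(−96), so scarce input cannot be responsible. How often true misses occur, and why, remains uncertain.

Quantification beneath the floor needs additional information from fragment lengths. In 5 Mb bins, calculate GC-corrected ratios of 100–150 bp to 151–220 bp fragments. Combine their first two principal components with chromosome-arm aneuploidy summaries and the weights of a normal mixture fitted to fragment lengths, and train a random forest to predict ddPCR allele fraction. Double its output to approximate tumor fraction for diploid heterozygous mutations. Validate by withholding entire patients and assessing the low range separately, where only moderate agreement should be expected. Performance is unestablished for early cancer, residual disease and tumors with few copy number changes.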